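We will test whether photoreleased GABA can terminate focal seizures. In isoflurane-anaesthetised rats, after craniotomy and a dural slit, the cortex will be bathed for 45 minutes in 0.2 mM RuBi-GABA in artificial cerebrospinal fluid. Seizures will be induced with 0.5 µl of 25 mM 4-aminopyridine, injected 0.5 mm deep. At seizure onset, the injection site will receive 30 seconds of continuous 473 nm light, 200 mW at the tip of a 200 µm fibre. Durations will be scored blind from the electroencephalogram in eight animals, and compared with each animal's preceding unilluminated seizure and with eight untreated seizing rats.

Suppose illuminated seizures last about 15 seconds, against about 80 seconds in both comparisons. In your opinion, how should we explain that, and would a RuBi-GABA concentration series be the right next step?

The light dose sets the scale of the problem. A 200 µm fibre has a face of about 0.03 mm², so 200 mW gives roughly 6 W/mm² and delivers 6 J over 30 seconds. Blue light is strongly absorbed by blood and deposits much of its energy within a few cubic millimetres. Continuous illumination through such fibres warms brain by very roughly 1 °C per 10 mW, suggesting a local rise of 20 °C or more here. Conduction, perfusion and surface fluid limit the rise, but a few degrees already alter firing, and tens of degrees can cause depolarisation block, spreading depolarisation or injury. Heating develops within seconds, comfortably before the seizures end. Although mild warming can promote seizures, heating this severe could readily silence a small focus.

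Uncaging needs far less light. At this irradiance, RuBi-GABA near the tip should be photolysed within milliseconds, and the wider illuminated region should be depleted well before 30 seconds. Replenishment by diffusion over a few hundred micrometres takes tens of seconds or longer. Released GABA could certainly inhibit the focus, but most of the exposure adds heat while releasing little more.

Neither comparison separates these mechanisms, because both lack light. The preceding seizure does control for unphotolysed RuBi-GABA, but a fall from 80 to 15 seconds could occur with no caged compound present.

The result would therefore show that illumination shortens seizures, with heating a likely major contributor and the role of GABA unestablished. A concentration series at this power is not the right next step, since a thermal effect could dominate at every concentration. The next experiment should apply identical light to vehicle-bathed, seizing cortex, with temperature measurement and histology. Substantial shortening there is likely. Light should then be reduced to a few milliwatts or brief pulses that leave vehicle-treated seizures unchanged, and a concentration series run only if RuBi-GABA still shortens them.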